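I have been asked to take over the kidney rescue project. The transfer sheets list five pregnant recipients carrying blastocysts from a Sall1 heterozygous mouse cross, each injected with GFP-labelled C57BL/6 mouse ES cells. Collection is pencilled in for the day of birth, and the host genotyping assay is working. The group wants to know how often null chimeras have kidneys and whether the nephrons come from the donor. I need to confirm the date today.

Could waiting until birth cost me the rescued animals? That happens with rat cells in mouse embryos, where kidney formation takes roughly 30–40% tail chimerism and that much rat tissue appears incompatible with survival past E14.5. Such an experiment needs an E13.5 harvest followed by organ culture.

Our donor line is C57BL/6, though, so these are mouse cells in a mouse. The interspecies deadline does not apply, and birth will give me larger kidneys with recognisable glomeruli. I will keep the date.

I will collect the pups promptly, record any dead ones, and count kidneys in all of them. Each gets a host genotype and a routine tail measurement of GFP-positive cells. The rescue rate will be null chimeras with at least one kidney divided by live null chimeras, with non-null littermates as the anatomical reference.

Then I will section the kidneys and look for GFP alongside nephron markers. Sall1 loss vacates the nephron progenitors, so I expect donor-derived nephrons, with host cells remaining in the collecting ducts and stroma.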